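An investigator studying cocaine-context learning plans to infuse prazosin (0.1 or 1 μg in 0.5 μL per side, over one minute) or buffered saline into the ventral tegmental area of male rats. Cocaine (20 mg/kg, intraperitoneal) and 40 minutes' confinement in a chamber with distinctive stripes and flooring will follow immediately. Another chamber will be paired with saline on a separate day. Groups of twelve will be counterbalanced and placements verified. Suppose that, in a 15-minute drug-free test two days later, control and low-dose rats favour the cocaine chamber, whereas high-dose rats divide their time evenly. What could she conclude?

I'll follow the prazosin first. The high dose is 2 mg/mL, more than readily dissolves in buffered saline, so I'd want a clear solution and any cosolvent matched in controls. Drug left in the tube would lower the delivered dose, though, and would not explain a lost preference. Once infused, half a microlitre spreads roughly a millimetre, mostly through the ventral tegmental area and its borders. Even if both sides drained entirely into blood, that is only about 0.007 mg/kg, too little for a plausible systemic explanation. Two days later it should be gone, so I can't reasonably blame sedation during the test.

Next I'll follow the experience that becomes the score. The rat must notice the chamber, feel cocaine's effect, link the two and retrieve that link. Could the memory form but be accessible only under prazosin? That is possible, but controls already retrieve it across the much larger change from cocaine to no drug, so complete state dependence seems unlikely. Could prazosin add an aversion that cancels the reward? One local infusion would need to offset 20 mg/kg cocaine almost exactly. I find that less likely than weakening the known alpha-1 excitation of dopamine neurons, and a prazosin-only pairing would check it. With counterbalanced chambers, an even split is a fair sign of no net conditioning.

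I think she can conclude that 1 μg per side, given into the ventral tegmental area before the pairing, prevented acquisition of a measurable cocaine place preference, whereas 0.1 μg did not. That supports a role for local alpha-1 signalling in single-trial cocaine conditioning. It leaves open whether prazosin reduced cocaine's rewarding effect or the linking of that effect to the chamber, since either would give the same final score.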